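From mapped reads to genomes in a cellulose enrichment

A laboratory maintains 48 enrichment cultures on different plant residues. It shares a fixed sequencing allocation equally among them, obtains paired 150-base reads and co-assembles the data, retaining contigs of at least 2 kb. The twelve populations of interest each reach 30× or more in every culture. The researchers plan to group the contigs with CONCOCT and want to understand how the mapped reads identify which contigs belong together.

Start with random sampling of DNA fragments. The number of read pairs x_ij on contig i in culture j is approximately Poisson, with mean λ_ij = b_i c_kj. Here c_kj is the depth of its genome k, and b_i absorbs contig length and biases shared across cultures.

Conditioning on the contig's total gives a multinomial distribution with proportions a_kj = c_kj / Σ_j c_kj. The factor b_i cancels, so contigs from one genome share one expected profile. A count-based mixture uses this directly, with memberships proportional to π_k ∏_j a_kj^x_ij, where π_k is the mixing weight.

CONCOCT instead adds pseudocounts, normalizes, takes logarithms and fits Gaussians. To see when that works, expand around the mean:

log x ≈ log λ + (x − λ)/λ.

For large λ, this is nearly Gaussian with standard deviation 1/√λ, and adding one count shifts it by about 1/λ. When λ is only a few, the expansion fails and the pseudocount matters. That is why thinly divided budgets call for fewer samples or the count model.

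Here, every target reaches 30× in every culture. The shortest contig therefore expects at least 30 × 2,000 / 300 = 200 pairs. Sampling noise is about 7%, and one added count changes the value by 0.5%. The approximation holds, so proceed with CONCOCT:

1. Split long contigs into roughly 10 kb segments.
2. Align each culture's reads to the assembly and calculate segment coverage in 48 separate columns.
3. Cluster using coverage and sequence composition, then reunite the segments and extract bins.
4. Assess single-copy gene completeness, contamination and taxonomic consistency.

The derivation also shows that populations changing proportionally have identical profiles, whatever the depth. Real reads are less tidy than Poisson draws, and practical findings on the depth trade-off vary, so verify recovery by binning simulated reads from known genomes under this design.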